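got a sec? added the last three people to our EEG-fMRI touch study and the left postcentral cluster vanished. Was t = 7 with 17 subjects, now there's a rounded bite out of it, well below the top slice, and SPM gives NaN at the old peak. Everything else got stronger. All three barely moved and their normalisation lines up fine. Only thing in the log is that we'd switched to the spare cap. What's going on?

Most likely the spare cap is causing local signal loss, and that spot has dropped out of your analysis mask. NaN means SPM didn't test the voxel. By default, it excludes first-level voxels below 80% of the global signal in any volume, and a voxel missing from just one person is dropped for the whole group.

Open the three new first-level mask.nii files and their mean EPIs in Check Reg, and go to the old peak. Look for a hole in the mask, compare it with the cap's cable route, then see what the EPI shows there:

1. Dim but recognisable cortex suggests mild dropout or RF shading from the leads, enough to fall below threshold. Rerun those first levels with the masking threshold lowered to about 0.2 and an explicit brain mask, then rerun the group. Alternatively, rescale before refitting: multiply each person's normalised, smoothed volumes by G / M, where M is their mean image and G is the average of everyone's M, guarding against near-zero values. Neither fix improves local temporal SNR, so check that it's comparable to the others' before trusting the estimates. Also confirm that the hole has closed, and plot the estimates against local dimming (1 − M / G), since a trend suggests the artefact still affects them.
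2. A dark, rounded void under the scalp points to something magnetic in the cap, such as an unsuitable replacement electrode, resistor or clip. C3 and CP3 are the first places I'd look. Signal that is really gone can't be recovered by changing the mask or rescaling.
3. If the EPI looks normal, check whether those three were given a different explicit mask, or whether the group model's masking changed, and rerun with the original settings.

If the signal is lost, report that region from the 17 with usable data and the rest of the brain from all 20, explaining the exclusion. Base that decision on image quality, whatever it does to the t value. Don't fill the NaNs with zeros, which would count missing data as no response.

Take the spare cap out of use until your MR physicist has checked it, since a wrong or damaged component could also heat up. Once it's cleared for testing, a short phantom EPI with each cap should confirm the source. Look at the EEG channels over that spot too, as a bad one may identify the faulty electrode.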